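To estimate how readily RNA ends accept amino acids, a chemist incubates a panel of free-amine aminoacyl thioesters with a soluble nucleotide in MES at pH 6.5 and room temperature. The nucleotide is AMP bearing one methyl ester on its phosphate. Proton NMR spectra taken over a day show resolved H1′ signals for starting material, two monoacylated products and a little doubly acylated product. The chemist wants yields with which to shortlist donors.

Calculate the yields directly from these spectra and keep the acceptor. Nucleotide models understate RNA charging when they carry a free 5′-mono-, di- or triphosphate, probably because the extra charge makes the diol less acidic. A plain nucleoside is then the better choice. This phosphate is methylated, however, so it is already a singly charged diester like the linkage in RNA.

Every acceptor molecule has one H1′ proton, whatever its acylation state. In a fully relaxed spectrum, each integral thus equals concentration multiplied by a common constant. That constant cancels in the ratio:

Yield = (2′-ester + 3′-ester + bis-ester) / (starting material + all products).

Count the bis-ester once, since it represents one acceptor molecule, and compare donors at equal reaction times.

Experience with small models varies between labs, and close rankings may not transfer. Check the shortlist on labelled duplex RNA using a cold denaturing gel near pH 5, with a 3′-phosphate-ended strand as the negative control.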